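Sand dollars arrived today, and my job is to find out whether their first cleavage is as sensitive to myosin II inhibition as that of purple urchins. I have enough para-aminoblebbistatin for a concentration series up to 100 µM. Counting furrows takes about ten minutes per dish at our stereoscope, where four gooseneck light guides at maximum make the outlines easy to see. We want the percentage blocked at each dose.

Ten minutes at that station could change the answer while I count. In purple urchin embryos, 5–7 minutes of intense white fiber-optic light can undo a 100 µM block with the drug still present, despite its reputation for photostability. Furrows form promptly and can finish dividing the egg. If sand dollars respond similarly, I could mistake recovery for resistance.

I will therefore keep every dose under foil and follow cleavage in a separate solvent control. After those embryos divide, I will fix samples from the covered dishes under dim light and count at leisure. Any live check will use 200–300 µL, viewed briefly in low transmitted light and then thrown away.

Release is known only qualitatively, in one species, so I should test it here. I will split an arrested sample, illuminate portions for several durations, and leave one dark, keeping temperatures matched because lamp heat may contribute. Furrowing confined to the lit portions would implicate the lamps. The dose curve will come from unexposed embryos either way.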